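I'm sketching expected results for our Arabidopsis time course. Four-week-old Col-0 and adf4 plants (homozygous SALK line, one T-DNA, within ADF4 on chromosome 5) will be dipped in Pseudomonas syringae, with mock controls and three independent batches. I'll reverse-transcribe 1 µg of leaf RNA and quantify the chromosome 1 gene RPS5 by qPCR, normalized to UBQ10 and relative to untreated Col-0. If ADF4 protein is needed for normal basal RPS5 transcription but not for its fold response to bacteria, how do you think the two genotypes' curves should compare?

The qPCR responds to any amplifiable RPS5 template, including genomic DNA. Because this immune receptor transcript is scarce, DNA carryover could set a floor that makes the mutant's basal defect and fold response both look smaller. That would require DNA to approach the mutant's cDNA level, which is unlikely after routine DNase treatment. A no-RT signal at least five cycles later would put the contribution at roughly 3% or less.

Bacterial RNA could also take up part of the 1 µg input, but it dilutes RPS5 and UBQ10 together, so normalization removes the effect. A T-DNA-associated rearrangement could lower RPS5 independently of ADF4, although nothing here suggests that the chromosome 1 locus is disrupted. Complementation would settle that attribution without altering the prediction.

The adf4 curve should therefore start below Col-0 and remain a constant fraction of it, with the same timing and fold response. For illustration, if Col-0 rises from 1 to 4, a mutant starting at 0.25 should reach 1. The curves will be parallel on a log axis, with a gap that widens during induction on a linear axis, and they should coincide when each is divided by its own mock. If ADF4 had no role, they would overlap without rescaling.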